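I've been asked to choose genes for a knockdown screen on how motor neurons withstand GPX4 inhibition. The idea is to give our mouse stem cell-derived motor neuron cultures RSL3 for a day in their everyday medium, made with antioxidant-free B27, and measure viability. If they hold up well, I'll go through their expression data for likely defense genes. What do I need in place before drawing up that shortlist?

The shortlist assumes that survival comes from the cells themselves. But our medium contains β-mercaptoethanol (BME), which shields such cultures from RSL3 even when the B27 lacks antioxidants. I could spend months chasing resistance that came from a bottle. Since not every lab finds this, I'll split one batch and titrate RSL3 with and without BME, replacing the medium completely and making the dilutions to match. Each side gets vehicle, blanks and 1 µM ferrostatin-1 rescue wells. If removal uncovers killing that ferrostatin-1 prevents, I'll rethink the screen. I'll pick resistance genes only if survival persists without BME.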